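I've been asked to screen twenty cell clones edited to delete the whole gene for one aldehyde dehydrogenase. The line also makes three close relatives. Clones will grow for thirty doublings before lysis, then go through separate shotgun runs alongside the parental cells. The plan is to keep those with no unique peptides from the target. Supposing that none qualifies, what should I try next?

Protein left over from before editing is the obvious worry, but thirty doublings will have diluted it about a billionfold.

What bothers me more is that the screen demands a perfect blank from one member of a closely related set. Such proteins can collect a few supposedly diagnostic identifications even when their gene is gone. Carryover and confusion with relatives are both plausible, and neither is established.

I'll have parental lysate in the queue and three relatives in every clone. A real knockout might never reach zero, and I could discard it and repeat the editing for nothing. Inspecting the preceding injection wouldn't reveal misassignment, either.

So I'd reanalyse first. I'd map the target's exclusive peptides from all runs, and express each clone's coverage as a percentage of that combined region. Then I'd plot it against the mean count for a fixed, non-overlapping set of those peptides. The parent should be strong throughout. Clones that group well below it, with gaps in coverage and only trace counts, are probable knockouts despite their unique peptides. Strong signal over just part of the protein could mean a truncation, so I'd leave those unresolved. I'd check that an abundant relative holds steady, then send the weak, patchy clones for genomic sequencing.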